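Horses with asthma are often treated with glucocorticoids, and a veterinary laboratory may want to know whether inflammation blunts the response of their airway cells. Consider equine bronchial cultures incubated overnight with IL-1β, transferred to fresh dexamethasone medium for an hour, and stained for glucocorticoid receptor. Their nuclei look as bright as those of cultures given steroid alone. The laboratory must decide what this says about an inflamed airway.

An inflamed airway still contains cytokine when the drug arrives, whereas these cultures did not. Inhibition by IL-1β can require both earlier exposure and continued presence, fading within an hour of removal. Repeat the assay with cytokine before the steroid, alongside it, in both periods and in neither, changing all media alike. Divide each nuclear intensity by the steroid-only value. Any deficit is likeliest with exposure in both periods. Its approximate size, 30%, comes from one lung cell line, so establish it in horse cells before interpreting the unchanged nuclei.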